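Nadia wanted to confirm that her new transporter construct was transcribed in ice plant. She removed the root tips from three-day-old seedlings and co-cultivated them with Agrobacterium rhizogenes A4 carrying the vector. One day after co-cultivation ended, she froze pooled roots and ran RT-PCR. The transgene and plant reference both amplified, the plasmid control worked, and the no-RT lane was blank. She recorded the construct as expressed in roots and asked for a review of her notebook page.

Her sampling and conclusion are sound. Roots are a poor sample when young ice plant seedlings receive A. tumefaciens EHA105, which gives expression mainly in cotyledons and no visible GUS staining in roots, even after the root tip is cut. Nadia used A. rhizogenes A4, which does give root expression at this age, and she harvested early, before it fades. Her blank no-RT lane argues against DNA carryover. She has no reason to switch tissues, and she can sign off the page and continue collecting roots as before.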